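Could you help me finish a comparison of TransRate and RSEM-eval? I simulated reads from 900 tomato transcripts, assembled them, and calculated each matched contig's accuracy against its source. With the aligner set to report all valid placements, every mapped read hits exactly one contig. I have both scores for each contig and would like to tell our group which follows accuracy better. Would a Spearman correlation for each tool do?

Yes, it would. That comparison can mislead when accurate but redundant contigs lose shared reads to a better contig and pile up at the bottom score. It then needs reporting with and without them. Your reads each hit only one contig even when all placements are allowed, so there are no shared reads to lose.

Calculate both correlations on all matched contigs, averaging tied ranks. Report the contig count and the difference with a paired bootstrap interval. Keep any low scorers, since they are part of the grading you are testing.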